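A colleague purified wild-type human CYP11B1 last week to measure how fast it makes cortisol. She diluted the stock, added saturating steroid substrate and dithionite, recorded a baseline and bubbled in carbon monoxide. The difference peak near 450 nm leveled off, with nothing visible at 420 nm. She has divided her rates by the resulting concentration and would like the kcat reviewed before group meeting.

The standard CO difference assay counts only reduced enzyme, and dithionite reduces CYP11B1 only partly, even with saturating substrate. Her concentration is therefore probably low and her kcat inflated. She should repeat the assay with 5 mM Cymal-5 replacing the steroid, checking in absolute spectra that the 392 nm band gives way completely to one near 448 nm. Only then does (ΔA450 − ΔA490)/0.091 give the micromolar concentration in a 1 cm cuvette. Alternatively, she can skip reduction and measure the pure, substrate-saturated ferric enzyme using ε393 = 96 mM⁻¹ cm⁻¹.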